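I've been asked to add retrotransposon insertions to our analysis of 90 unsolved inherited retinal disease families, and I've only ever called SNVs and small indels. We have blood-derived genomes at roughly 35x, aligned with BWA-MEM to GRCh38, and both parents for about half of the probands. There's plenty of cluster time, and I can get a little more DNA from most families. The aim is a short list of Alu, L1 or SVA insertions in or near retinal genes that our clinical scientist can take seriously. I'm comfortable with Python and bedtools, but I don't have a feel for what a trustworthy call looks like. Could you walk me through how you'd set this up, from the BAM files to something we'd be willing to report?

I'd run MELT in Split mode on your existing BAMs for Alu, L1 and SVA, genotyping all families together, and add xTea as a second caller. Keep calls from either, merging within about 50 bp. Pilot on one trio, expecting roughly 1,000 to 1,500 Alus, 100 to 250 L1s and 50 to 100 SVAs per person.

Intersect with PanelApp retinal genes, including introns and 5 kb flanks. Keep frequencies below 1% in gnomAD-SV for recessive genes and 0.1% for dominant ones. Prioritise exons, splice regions and especially genes where the proband already has one pathogenic recessive allele. Check the known MAK and RP1 Alu and BBS1 SVA founder insertions directly, so that filters can't hide them.

Review each candidate in IGV with soft clips showing. A trustworthy call usually has several split reads at each junction, a poly(A) tail and a target-site duplication of about 7 to 20 bp. Distrust read-pair-only calls near reference copies. For Alu, that means within about one library fragment length, as far as ordinary pairs can reach, but keep calls there with uniquely anchored split reads. Also flag any Alu call within about 200 bp of a RepeatMasker 7SLRNA annotation as suspect. Alu descends from 7SL RNA, so these loci occasionally mimic insertions, and their srpRNA class escapes an Alu-only mask. Inspect the parents' reads too, since apparent de novo insertions are often missed parental calls.

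Confirm by flanking PCR and junction sequencing, and test segregation. Long L1s and SVAs may need junction-specific PCR or long reads, because the empty allele amplifies preferentially. Give your clinical scientist the breakpoint, frequency, phase and phenotype fit for ACMG classification. Deep intronic insertions will usually remain uncertain without RNA or minigene evidence.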